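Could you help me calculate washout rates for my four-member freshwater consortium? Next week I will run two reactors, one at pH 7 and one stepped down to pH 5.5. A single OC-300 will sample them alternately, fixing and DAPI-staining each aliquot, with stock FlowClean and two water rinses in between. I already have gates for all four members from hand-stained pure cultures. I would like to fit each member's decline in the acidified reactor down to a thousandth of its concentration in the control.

Change the wash first, because both your gates and the tails of your curves depend on it.

1. Make 1% FlowClean by adding 10 mL to 990 mL of ultrapure water. Stock and 10% solutions can alter DAPI fingerprints despite two rinses, probably through residual protease and detergent. Cells displaced from a gate would look like washout. Stock cleaner is also hardly better than water at removing cells.

2. After every measurement, wash all sample-contacting ports, chambers, tubing, the syringe and the cytometer connection. Rinse that path twice with ultrapure water.

3. Start three to four hours early so counts can settle. Track stability with pre-fixed cells, as live ones drift in buffer. Prolonged stirring can still split fixed clumps, raising counts and lowering scatter.

4. Run about ten culture and water pairs per member, at working density, through the full staining program. Percent carryover is 100 × blank concentration / preceding sample concentration. Expect around 1–4%, depending on species.

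5. Compare DAPI versus forward-scatter plots with manual preparations and water-only washing. Keep the weakest wash that gives near-minimal carryover and patterns within replicate variation. Treat 1% as a starting point, since it has been checked on few organisms and the value of weaker solutions or extra rinses is unknown.

6. Set a floor for each member at each time point. Your target of a thousandth is 0.1%, well below the likely carryover. If the preceding control sample holds 10⁸ cells/mL of a member, a few million per mL could appear in the acidified sample even after that member has vanished.

7. Fit the natural logarithm of concentration against time over the log-linear decline, using only points well above that floor. The negative of the slope is the net loss rate. For the deeper tail, stain separate aliquots by hand and confirm a clean cytometer blank before reading them.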